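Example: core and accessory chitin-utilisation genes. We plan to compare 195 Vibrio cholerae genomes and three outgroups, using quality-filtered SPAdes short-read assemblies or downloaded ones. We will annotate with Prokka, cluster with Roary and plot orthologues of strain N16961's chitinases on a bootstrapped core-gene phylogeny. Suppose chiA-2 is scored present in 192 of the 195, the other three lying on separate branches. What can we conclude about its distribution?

Let's imagine we report three independent losses of chiA-2, and someone later finds the gene in all three strains. Our assemblies passed their filters and our tree had strong bootstraps, so where did we go wrong? Neither check examines the step that turns sequence into a presence call. A contig break, a local coverage gap or a sequencing frameshift can leave Prokka with a fragment or no gene. Roary can also place a truncated or divergent copy in another cluster, given its default 95% identity threshold.

How often would that need to happen? We need only three misses in 195, about 1.5%. For a gene of roughly 2.5 kilobases in draft assemblies of mixed origin, that is quite plausible. Separate branches don't help us, because technical misses tend to scatter across a tree just as independent losses would. Real loss remains possible, but these isolated absences are at least as easily explained by the pipeline.

So we can conclude that chiA-2 is nearly universal, present in at least 98.5% of this collection and possibly all of it. We cannot yet call it accessory or infer three losses, even though it falls just below Roary's default 99% core threshold. We should search those three assemblies directly with BLASTn and tBLASTn, inspect neighbouring Roary clusters, and map the raw reads, where available, to the N16961 gene and its flanks. Reads spanning a deletion junction, or PCR across the locus, would establish real loss, while normal coverage of an intact reading frame would overturn it.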